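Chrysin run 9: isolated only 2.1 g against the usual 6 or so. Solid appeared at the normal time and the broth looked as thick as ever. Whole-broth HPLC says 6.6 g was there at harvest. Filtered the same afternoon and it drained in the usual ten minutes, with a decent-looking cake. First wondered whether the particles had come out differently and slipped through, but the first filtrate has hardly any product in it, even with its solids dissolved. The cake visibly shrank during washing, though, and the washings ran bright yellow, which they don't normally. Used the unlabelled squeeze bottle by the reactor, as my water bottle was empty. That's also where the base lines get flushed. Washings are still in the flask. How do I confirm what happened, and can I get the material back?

The bottle almost certainly contained base, and your missing chrysin is probably in the washings. Chrysin dissolves in alkali as a yellow phenolate, which explains both the colour and the shrinking cake. Recover it now, because it slowly degrades at high pH.

Check the bottle and washings with pH paper, wearing gloves and goggles. Then acidify a few millilitres of washings. Fading colour and a pale precipitate will all but confirm it. Measure the volume and keep an aliquot, neutralized and diluted in methanol, for HPLC. You are looking for roughly 4 g.

Cool the rest and add 1 M HCl slowly with stirring to about pH 4 to 5, watching for foaming from carbonate. Stir for an hour so that the fine precipitate coarsens, then filter, wash with fresh water until the washings are neutral, and dry. Centrifuge if it filters badly. If little precipitates despite a good assay, extract with ethyl acetate. If the assay itself is low, look for degradation peaks and rinse the funnel and paper with solvent to find the remainder.

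Check purity before pooling, since base also carries cell material through, and recrystallize from ethanol if needed. The original 2.1 g may hold residual alkali, so reslurry it in slightly acidified water, rinse and reweigh. Finally, label that bottle.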